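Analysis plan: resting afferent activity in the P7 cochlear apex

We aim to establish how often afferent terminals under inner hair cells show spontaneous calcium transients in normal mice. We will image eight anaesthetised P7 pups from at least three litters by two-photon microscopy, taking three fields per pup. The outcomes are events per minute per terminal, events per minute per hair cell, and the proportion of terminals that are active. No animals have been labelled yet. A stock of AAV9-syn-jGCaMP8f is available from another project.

**Labelling.** We will use Snap25-GCaMP6s pups and leave the viral stock unused. This decision matters most because all three outcomes depend on detecting small events. Injecting that virus in newborns could lower detected rates about tenfold, apparently because the terminals express too little indicator to lift weak signals above noise. Restricting the denominator to labelled terminals would not restore the lost events. Support for this explanation is thin, since the effects of indicator, delivery and mouse line have not been separated. Any later viral cohort will therefore be checked against our transgenic animals.

**Acquisition.** We will remove apical bone with the duct's sealing membranes intact. Ruptured preparations will be excluded because their supporting-cell waves become larger and longer. Each field will run for six minutes and include pillar and modiolar terminals, as the former are more active.

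**Processing.** Frames defocused by respiration will be replaced to keep the time base. We will correct sideways drift and interpolate traces through those intervals. Terminals will be segmented from the mean image by top-hat filtering followed by Voronoi-Otsu labelling, then matched to the closest hair cell. Trace correlation will settle uncertain matches.

**Outcomes.** Traces will be expressed as (F − F0)/F0, where F0 is baseline fluorescence. An event must exceed twice its trace's standard deviation and be wider than 200 ms at half maximum. Counts will be divided by six minutes. Hair cell rates will combine all assigned terminals, treating peaks within one second as one event. The active proportion will be reported among visible terminals over six minutes.

**Quality control.** We anticipate roughly four terminals per hair cell per plane and one to two combined events a minute. We will plot rate against resting brightness and noise, and investigate any severalfold deficit as a detection failure first. Results will be described as detected transients, which may omit weak events and do not count spikes.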